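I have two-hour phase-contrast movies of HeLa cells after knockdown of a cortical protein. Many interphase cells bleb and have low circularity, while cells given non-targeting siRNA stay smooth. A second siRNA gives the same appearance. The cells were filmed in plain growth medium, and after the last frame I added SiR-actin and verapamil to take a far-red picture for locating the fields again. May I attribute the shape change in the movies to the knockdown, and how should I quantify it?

You can read the movies as showing a knockdown phenotype. Interphase blebbing in HeLa cells raises suspicion when they have been living in SiR-actin, which stabilises filaments and, together with verapamil, can provoke blebs within an hour. In your experiment both compounds arrived after the final frame, so neither can explain anything in the movies. There is no need to repeat them with the gentler probe SiR-XActin.

Trace cells in the phase-contrast frames at fixed intervals, with the sample identities concealed. For each outline, compute 4π × area / perimeter². Also count the fraction of interphase cells that bleb, since circularity responds to elongation as well as to a bumpy edge. Treat dividing cells separately, because a short spell of polar blebbing is normal in anaphase.

Average within each independent transfection, and compare each siRNA with the non-targeting control. Confirm depletion of the protein and check that the blebbing cells are not dying, as you would for any knockdown. Agreement between two siRNAs supports your interpretation, and the far-red picture can still serve for finding the fields.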